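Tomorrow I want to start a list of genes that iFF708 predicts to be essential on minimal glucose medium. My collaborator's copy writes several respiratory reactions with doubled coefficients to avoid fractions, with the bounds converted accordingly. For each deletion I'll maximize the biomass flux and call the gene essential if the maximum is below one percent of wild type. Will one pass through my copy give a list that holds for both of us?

When would doubled coefficients matter? Doubling a reaction halves the number that represents its flux. If the objective adds up many fluxes or flux changes, that reaction then counts for less, and a different route can become cheapest. This is how linear MOMA can give different lethality calls for equivalent versions of this very model.

But I'm maximizing a single flux, biomass. Take any feasible solution in my copy and halve the fluxes of those respiratory reactions. The result balances every metabolite in my collaborator's copy, respects the converted bounds and has the same growth rate. The mapping also works in reverse, and a deleted reaction carries zero in either notation. Both copies therefore allow exactly the same maximum growth for every deletion, and that maximum is all my threshold uses. Ties among internal routes can't alter it.

There is nothing here for a rescaling test or a different objective to fix. I'll run ordinary flux balance analysis once per deletion, apply the one percent cutoff and share the list.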